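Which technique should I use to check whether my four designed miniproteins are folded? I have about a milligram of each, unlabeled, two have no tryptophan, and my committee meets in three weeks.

Use 1D proton NMR. It needs neither labels nor tryptophan, reports on tertiary packing, and gives you the sample back.

Dissolve about 0.5 mg in 500 µL of 20 mM phosphate and 50 mM NaCl at pH 6.5, with 5 to 10% D2O. For a 5 kDa protein that's 200 µM, enough for 128 to 256 scans with water suppression at 600 MHz and 25 °C. Look for amides spread beyond 8.5 ppm, methyls below about 0.5 ppm and, for sheets, alpha protons above 5 ppm. Helical designs with few aromatics can be folded yet modestly dispersed, so don't reject them on that alone.

I'd back it up with these:

- Far-UV CD at 0.1 to 0.2 mg/mL in a 1 mm cell takes about 50 µg. Use dilute phosphate, and run a melt from 20 to 95 °C. This is the best first choice if magnet time is scarce, although a molten globule can look helical too. Very stable designs may need guanidine to unfold.
- Analytical size exclusion, ideally with light scattering, shows whether they're monomeric and helps explain broad NMR lines. A folded design that aggregates can look unfolded by NMR, because only its flexible parts stay visible. If a spectrum is weak and poorly dispersed, rerun an aliquot near 20 µM with many more scans, then try up to 10 mM CHAPS, reading the amides since the detergent obscures the methyls.

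Measure concentration at 205 nm for the two without tryptophan, since CD helicity estimates depend on it. Book the spectrometer now and you can finish in a week, leaving time for an overnight NOESY on anything ambiguous.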